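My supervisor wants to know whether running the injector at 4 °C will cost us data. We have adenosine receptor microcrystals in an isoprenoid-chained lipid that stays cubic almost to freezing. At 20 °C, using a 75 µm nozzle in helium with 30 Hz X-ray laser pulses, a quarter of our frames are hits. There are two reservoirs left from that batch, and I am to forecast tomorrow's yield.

It would be easy to predict losses from sluggish, uneven flow. Yet a stiffened stream tends to come out fatter and to bunch up under the pulses instead of breaking off, which puts extra crystals in the beam.

I will take dozens of widths from beam-on footage at each temperature and call the cold-to-warm ratio of means r. Beam-off footage would make r too small. Our crystals per shot are −ln(0.75) = 0.29, so I expect a cold hit fraction H of 1 − exp(−0.29r).

Suppose r is 2. Then H is about 44%, and the single-crystal share, −(1 − H)ln(1 − H)/H, drops from 86% to 74%. That would look worrying on the indexing monitor, although single-crystal frames would climb from about 22% to 32% of everything recorded.

I will tell her that cooling will probably gain us data. There is little precedent and the model is crude, so tomorrow starts with a short pilot, a look for overlapping lattices, and a revised budget based on indexed frames per shot.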